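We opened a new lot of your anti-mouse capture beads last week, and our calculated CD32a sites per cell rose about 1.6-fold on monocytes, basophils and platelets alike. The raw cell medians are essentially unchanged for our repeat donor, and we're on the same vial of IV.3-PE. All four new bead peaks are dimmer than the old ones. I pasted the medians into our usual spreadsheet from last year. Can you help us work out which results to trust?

Trust the earlier results for now. Most likely, last year's spreadsheet still contains the old lot's antibody binding capacities. These values are lot specific, and pairing dimmer beads with the old numbers inflates every population by about the same factor. Your unchanged cell medians show that the shift comes from the calibration.

I'd work through it in this order:

1. Compare the four capacities in the spreadsheet with the new lot's certificate, matching the lot number to the bottles. If they differ, enter the new values in a clean template and check the peak order, blank handling and any fixed slope or intercept. If your repeat donor returns to within its usual variation, you're done. Recalculate last week's runs from the saved medians, with no restaining needed.
2. If the values were already right, check whether the new beads were understained. Stain with your usual amount of IV.3-PE and with twice that, keeping the volume and time fixed and resuspending the beads well. A rise of more than about 10% means they weren't saturated, so titrate up to a plateau. Also confirm that beads and cells were acquired at the same PE settings, and that no other mouse antibody or mouse serum reached the beads.
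3. If they are saturated and still disagree, suspect damaged beads or a difference in how the lots were assigned. Run both lots side by side with your repeat donor, each using its own certificate. Send technical support the lot numbers, certificates and FCS files, and ask for a replacement if the gap remains. Check the old lot's expiry too, although beads losing capacity would have inflated your earlier results.

Avoid simply dividing by 1.6, since the curve's slope may also differ. If the lots truly disagree, use the side-by-side run to bridge to the old scale and report that adjustment. For future changes, record the lot number beside the capacities and save enough old beads for one overlap run.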